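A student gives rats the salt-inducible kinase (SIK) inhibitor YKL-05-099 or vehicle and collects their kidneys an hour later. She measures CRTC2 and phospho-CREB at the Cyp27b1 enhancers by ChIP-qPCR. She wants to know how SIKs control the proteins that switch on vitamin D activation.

**1. Why not divide drug by vehicle and credit SIK inhibition?**

That ratio includes any hormonal response. In mice, YKL-05-099 can raise parathyroid hormone (PTH) and lift enhancer phospho-CREB severalfold, about as much as injected PTH does. The unrelated inhibitor SK-124 can recruit CRTC2 while raising neither.

**2. What should she add?**

Above all, she needs hormone measurements and a second inhibitor. She should follow PTH and the suppressor FGF23 from 30 minutes to 24 hours, including one and three hours. Normal calcium cannot exclude a PTH rise. Laboratories differ on whether that rise occurs, so she must check in her rats. She should then compare both inhibitors, matched vehicles and injected PTH, timing each separately because PTH's enhancer signal can vanish within an hour.

**3. How should she interpret the comparison?**

Effects shared by both inhibitors are probably on-target. Effects confined to PTH and a PTH-raising drug are probably indirect, provided CRTC2 recruitment shows that the other inhibitor worked. Potency or off-target differences remain possible, so she should block PTH signaling and see which effects disappear.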